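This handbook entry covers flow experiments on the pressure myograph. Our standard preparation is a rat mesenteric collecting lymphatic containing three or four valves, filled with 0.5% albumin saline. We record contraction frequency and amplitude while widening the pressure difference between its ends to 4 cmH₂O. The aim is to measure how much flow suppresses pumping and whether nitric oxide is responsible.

Segments with this many valves rarely respond here, even when healthy, probably because shear is too low.

1. Trim to two valves where possible, because most short segments respond unaided.
2. If length is essential, add 1 mM luminal L-arginine. This nitric oxide precursor usually brings out inhibition, which you should label as enhanced.
3. Apply 100 µM bath L-NAME for 20–30 minutes to separate, unsupplemented two-valve vessels, testing flow before and afterwards. Arginine often outcompetes this blocker.
4. Pilot both preparations, because the evidence is limited and rigs differ.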